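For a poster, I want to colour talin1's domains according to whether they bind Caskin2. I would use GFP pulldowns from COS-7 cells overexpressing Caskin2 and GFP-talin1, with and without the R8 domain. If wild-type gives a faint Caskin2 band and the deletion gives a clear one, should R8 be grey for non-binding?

Best answer: Each band comes from the whole captured protein, so it cannot speak for the missing domain. In this COS-7 assay, deleting R8 increases Caskin2 recovery although R8 binds it directly. Match Caskin2 inputs, include GFP alone and divide recovery by captured bait. Check that binding disappears when Caskin2 lacks its binding motif, residues 1183–1202, and test talin fragments for additional sites. Above all, test purified, unmutated R8 against both purified Caskin2 versions. Colour R8 as a direct binder when it binds only the version with the motif.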